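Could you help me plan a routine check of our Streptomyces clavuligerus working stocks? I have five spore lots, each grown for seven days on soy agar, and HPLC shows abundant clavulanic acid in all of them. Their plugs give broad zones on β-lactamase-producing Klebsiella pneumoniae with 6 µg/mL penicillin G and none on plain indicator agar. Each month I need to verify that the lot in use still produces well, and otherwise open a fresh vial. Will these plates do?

Yes, keep your plates at 6 µg/mL. That concentration causes trouble when someone is searching for weak inhibitor producers and treats a missing zone as absence of activity. Partly inhibited β-lactamase can probably still dispose of so little penicillin, which is why those searches need plates at 60 µg/mL too. Your HPLC results put you in a different position. You are following abundant clavulanic acid, and the customary dose suits that job.

Here is the monthly plan.

1. Grow the current lot on the same soy agar and sample on day 7, since output changes with culture age.
2. Add 10 µL of 60 mg/mL penicillin G stock per 100 mL of indicator agar, holding agar depth and inoculum constant.
3. Apply replicate plugs of equal size and a sterile plug. Keep your plain plate to show that clearing depends on penicillin.
4. Compare the diameters with your present values.

If the zones stay in their usual range, carry on. If they shrink markedly or vanish on a repeat, open a fresh vial. Detecting a faint remnant of activity would not change that decision.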